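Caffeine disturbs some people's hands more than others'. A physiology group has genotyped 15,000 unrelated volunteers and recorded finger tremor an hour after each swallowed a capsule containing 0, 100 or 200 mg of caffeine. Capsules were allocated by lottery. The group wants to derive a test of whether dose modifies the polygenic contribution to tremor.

When dose E changes variant effects, each variant contributes (aⱼ + bⱼE)Gⱼ to tremor Y, where Gⱼ is its allele count. Summing gives

Y = ΣaⱼGⱼ + cE + E·ΣbⱼGⱼ + ε.

The interaction is therefore a score multiplied by dose.

That product can mislead when E is a heritable trait containing g×Y, a genetic value times the outcome, as freely chosen coffee intake might. It then carries roughly g²×Y and predicts Y automatically. Such cases call for E's polygenic score in the product and tests in both directions. Here a lottery fixed E, so it contains no such term, and the recorded dose is the right multiplier.

Accordingly, standardize Y and E, and estimate aⱼ and bⱼ in 80% of volunteers from Y ~ Gⱼ + E + Gⱼ×E + covariates. In the rest, standardize S_add = ΣaⱼGⱼ and S_int = ΣbⱼGⱼ, and fit

Y ~ S_add + E + S_int + S_int×E + covariates.

Test the product using robust standard errors, since tremor may scatter more widely at higher doses.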